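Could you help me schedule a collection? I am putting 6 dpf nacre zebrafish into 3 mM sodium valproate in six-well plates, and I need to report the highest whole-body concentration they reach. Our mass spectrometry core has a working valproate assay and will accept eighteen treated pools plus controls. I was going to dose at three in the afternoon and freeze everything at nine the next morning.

Most people would harvest after the longest soak, but that could miss your maximum about threefold. Uptake and elimination can shift during exposure, letting tissue levels fall in an unchanged bath. Budget for around 25 µM at 5 min, 75 µM at 1 h and 25 µM next morning, all far below 3 mM.

Spread your eighteen pools, each of six or more larvae, over three days, harvesting at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h. The decline is not seen everywhere, so let your own curve locate the peak.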